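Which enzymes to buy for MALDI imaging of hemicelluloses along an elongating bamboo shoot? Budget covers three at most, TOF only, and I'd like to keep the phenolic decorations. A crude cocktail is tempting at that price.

I'd buy three purified enzymes and skip the cocktail. Crude preparations often contain feruloyl esterases and debranching enzymes that remove the decorations you want, plus sugars and salts that clutter the spectra.

- A GH10 endo-xylanase comes first, because arabinoxylan is the main hemicellulose and carries the phenolics. It copes with the heavily substituted xylan of young tissue and gives short, detectable fragments. GH11 is a reasonable substitute if you want longer fragments or mostly care about older internodes.
- Lichenase releases characteristic fragments, mainly of three and four glucose units, from mixed-linkage glucan, which is likely to change markedly through the elongation zone.
- An acetylxylan esterase, such as a CE6, helps you see the ferulate. A pentose plus an acetyl is 2 Da lighter than a feruloyl group, so on a TOF the M+2 isotopes of acetylated fragments can mask weak feruloylated peaks. How much this matters in your shoots is uncertain, so if you can, check a xylanase digest for 42 Da ladders before buying. If they are absent throughout, buy a xyloglucan-specific endoglucanase for the minor xyloglucan of the youngest walls, or a feruloyl esterase to confirm phenolic assignments by peak loss on an adjacent section.

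Check the side activities on each data sheet, and confirm on a feruloylated standard that the acetylxylan esterase spares ferulate. Desalt into about 20 mM ammonium acetate at pH 5.5 to 6, since alkaline buffers strip esters. Wash the sections in ethanol to remove free sugars. As a starting point, spray at 5 to 10 U/mL, incubate in a humid box for two hours at 37 to 40 °C, then dry and apply DHB with about 1 mM sodium acetate. At each height, give serial sections xylanase alone, xylanase with enough esterase to remove the acetyl ladders, lichenase, and buffer only.

In positive mode, xylan gives a ladder spaced by 132 Da, with acetyl adding 42, p-coumaroyl 146 and feruloyl 176. TOF alone cannot distinguish arabinose from xylose, and feruloyl differs from glucuronic acid by only 0.015 Da. For a cheap check, treat some extracted digest with 0.1 M NaOH for an hour or two, then neutralise and desalt. Esters disappear while glucuronic acid stays. Use the deacetylated digest, since alkali removes acetyl and feruloyl groups alike.

Lignification reduces enzyme access towards the base, so a weaker signal there needn't mean less polymer. Check the gradient by acid hydrolysis and sugar analysis at a few heights.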